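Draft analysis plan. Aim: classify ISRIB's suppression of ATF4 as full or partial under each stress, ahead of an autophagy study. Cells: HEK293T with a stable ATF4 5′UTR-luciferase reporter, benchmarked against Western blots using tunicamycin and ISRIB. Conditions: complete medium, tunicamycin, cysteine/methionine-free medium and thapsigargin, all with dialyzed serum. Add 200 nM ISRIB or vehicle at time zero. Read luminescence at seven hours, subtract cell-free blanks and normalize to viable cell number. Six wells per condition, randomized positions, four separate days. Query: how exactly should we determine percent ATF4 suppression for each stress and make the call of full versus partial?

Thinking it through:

The natural calculation is the fraction of stress-induced signal that ISRIB removes. Randomization, blanks and viability normalization handle position, background and cell loss, while dialyzed serum limits amino acid carryover. The tunicamycin benchmark supports using light as a proxy for ATF4 and should reasonably extend to thapsigargin, which also acts through PERK.

Cysteine and methionine withdrawal is different. After a ribosome passes the upstream reading frames, it still has to build luciferase, which requires both missing amino acids. Reporter output may then be limited by supply, whereas endogenous ATF4, a different protein with its own transcriptional and stability controls, may still accumulate. Luminescence near baseline with ISRIB could look like full suppression despite persistent ATF4, or a supply ceiling could hide a real drug effect. Weak induction would also make the denominator unstable. This is a substantial risk that neither cell number nor the tunicamycin benchmark addresses, and a constitutive luciferase need not be affected equally.

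The starvation arm should therefore be scored by quantitative immunoblot of endogenous ATF4 at seven hours, normalized to total protein, with and without ISRIB and alongside complete medium controls. The reporter can serve for the two drugs.

For either readout, calculate percent suppression as 100 times the difference between stress with vehicle and stress with ISRIB, divided by the difference between stress with vehicle and complete medium with vehicle. Average wells within each day, calculate daily percentages, and obtain a 95 percent confidence interval from the four days. Score only conditions with clear induction, using a threshold fixed beforehand, such as 90 percent. Call suppression full if the interval lies above that threshold, partial if it lies between zero and the threshold, and unresolved otherwise, with the starvation call resting on the blot.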